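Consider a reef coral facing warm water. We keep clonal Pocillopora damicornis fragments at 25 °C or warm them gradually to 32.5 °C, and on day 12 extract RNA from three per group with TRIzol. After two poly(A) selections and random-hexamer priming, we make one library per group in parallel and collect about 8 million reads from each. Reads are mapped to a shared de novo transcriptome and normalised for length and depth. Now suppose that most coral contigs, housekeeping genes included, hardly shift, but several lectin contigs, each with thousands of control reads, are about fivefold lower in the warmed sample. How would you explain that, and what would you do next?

I first ask what else differs between these libraries. Warmed fragments may have lost algal symbionts, whose mRNA is also polyadenylated, so normalising to total depth need not cancel properly. But that would raise all coral contigs together, and most hardly move. It cannot selectively lower a few fivefold. Symbiont loss could do so if these lectins were algal, so I would confirm their origin in the mixed assembly, though host origin is plausible given how many lectins corals express.

Could heat-damaged RNA be responsible, with two poly(A) selections discarding broken 5′ ends? Losing 80% that way should disturb many other long transcripts too, so I doubt it. Length cancels for the same contig, and thousands of reads make counting noise negligible.

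My reading is therefore a real, specific fall in lectin transcripts in the warmed fragments, probably reflecting downregulation or fewer lectin-expressing cells. Since lectins help recognise symbionts and microbes, this could accompany a failing symbiosis, without proving that it causes bleaching. One library per group makes these candidates, so I would next check that the contigs are distinct coral genes, then run RT-qPCR on individual fragments from independent tanks through the warming period, using stable coral references and counting symbionts to see which falls first.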